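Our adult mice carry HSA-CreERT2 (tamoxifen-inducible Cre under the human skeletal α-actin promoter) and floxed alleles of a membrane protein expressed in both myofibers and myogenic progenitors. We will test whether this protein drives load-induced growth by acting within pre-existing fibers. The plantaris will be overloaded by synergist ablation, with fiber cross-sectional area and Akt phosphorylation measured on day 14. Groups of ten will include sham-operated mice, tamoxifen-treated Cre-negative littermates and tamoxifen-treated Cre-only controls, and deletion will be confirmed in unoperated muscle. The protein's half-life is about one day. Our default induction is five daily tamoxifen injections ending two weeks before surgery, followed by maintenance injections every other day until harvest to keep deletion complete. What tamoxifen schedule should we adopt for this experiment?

Your initial course should clear the protein well before surgery. Two weeks is about fourteen protein half-lives, which leaves ample room for the transcript to decay, and it should also let most of the tamoxifen wash out. Tamoxifen and Cre can each affect muscle, but your treated Cre-negative and Cre-only groups account for those effects.

The maintenance doses need more thought, because they keep Cre active in any cell that turns on the HSA promoter. In resting adult muscle, that essentially means fibers. After synergist ablation, however, satellite cells proliferate and differentiate, and skeletal α-actin comes on during differentiation, potentially before fusion. Continued tamoxifen would therefore be expected to delete your gene in differentiating progenitors and newly formed fibers, although results on deletion before fusion differ between laboratories. With a one-day half-life, the protein could fall while those cells still need it to fuse or grow.

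Reduced growth could then reflect a defect in the progenitors' contribution, which is the very explanation you want to exclude. Your controls would not reveal this, since neither control genotype loses the gene and unoperated muscle contains very few differentiating cells.

Stopping tamoxifen has a cost too. Progenitors that fuse during overload will bring intact alleles into the fibers and may restore some protein. Those nuclei should be a minority and arrive mostly after the first several days, so the fibers would begin responding without the protein, although partial recovery could matter by day 14, especially for Akt phosphorylation. That would tend to shrink a real effect, so a deficit would still point to the pre-existing fibers. With maintenance dosing, even a large deficit could not be assigned to them.

I would therefore give the five daily injections, keep the two-week washout, and give no further tamoxifen, using the same schedule in every group. As the one precaution, check for return of the protein in fibers of the overloaded day 14 plantaris, using sections because progenitors would contribute to a lysate. If growth is normal and the protein has returned, the result is inconclusive, whereas blunted growth on this schedule supports a role within the fibers that were there before loading.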